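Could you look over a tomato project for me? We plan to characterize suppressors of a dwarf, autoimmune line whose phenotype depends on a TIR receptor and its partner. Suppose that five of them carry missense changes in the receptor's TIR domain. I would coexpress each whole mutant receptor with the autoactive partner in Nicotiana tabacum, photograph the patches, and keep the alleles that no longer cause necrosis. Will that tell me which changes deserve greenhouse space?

It could cost you good candidates. With Arabidopsis RPS4, the suppressor-derived changes A38V and L101F leave the full-length pair able to kill tobacco cells, although they abolish killing by the TIR domain alone. Whether other receptors behave this way is unproven, so treat two formats as your starting point, with one check first.

1. Make a GFP-tagged, wild-type TIR fragment comparable to RPS4 residues 1–250, and infiltrate it alone. If it causes no death, it cannot report a loss, and you should use the whole receptor.
2. If it does kill, build all five changes into it and infiltrate them beside wild type. Add a known harmless substitution if you have one. Should that also fail, don't classify alleles by the fragment alone.
3. Run your planned coexpression in parallel.
4. Blot both sets after two days and score necrosis after three.

A well-accumulated mutant that fails only as a fragment has lost isolated-domain autoactivity, and it will take genetics to show whether it suppresses dwarfing. Give greenhouse space to alleles that fail in either format.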